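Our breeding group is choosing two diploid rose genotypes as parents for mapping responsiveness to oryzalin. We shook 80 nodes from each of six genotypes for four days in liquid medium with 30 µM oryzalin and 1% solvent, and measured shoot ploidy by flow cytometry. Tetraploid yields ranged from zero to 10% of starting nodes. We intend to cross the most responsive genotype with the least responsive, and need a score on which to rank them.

The score should follow from what produces the counts. Each node experiences solvent and shaking as well as oryzalin, and that handling can generate tetraploids and mixoploids without any antimitotic. For genotype g, therefore:

Treated yield T(g) = background B(g) + net drug effect D(g).

The gap between two genotypes is then:

T(1) − T(2) = [D(1) − D(2)] + [B(1) − B(2)].

Ranking on raw yield assumes that the second bracket is zero. Background rates are poorly known, but may reach several percent in one plant and be undetectable in another. That is comparable to your whole range, so you could raise a mapping population from parents that respond equally to oryzalin. The score you need is D(g) = T(g) − B(g), and the procedure follows from it.

1. Because B may depend on genotype, repeat the experiment with a concurrent solvent-only group for each rose, matching shaking, duration and subcultures. Check untreated stocks for mixoploidy too.
2. Because uncertainty in B carries into D, make controls as large as treatments. No polyploids in n shoots gives a 95% upper limit of about 3/n, or 5% for 60.
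3. Because subtraction requires equivalent measurements, put one shoot per survivor from every group through the cytometer. Record tetraploids, mixoploids and octoploids separately.
4. Because deaths also change yield, calculate D per starting node and per survivor, with confidence intervals. Use Fisher's exact test on the small counts, and compare mortality likewise.
5. Because a real response should generally grow with dose until it saturates, test several concentrations.

Choose parents only when their D values clearly differ. If all lie near zero, pilot two days at 250 µM oryzalin, or continuous exposure on solid medium, judging each against its own control. The present counts cannot establish which rose responds most.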